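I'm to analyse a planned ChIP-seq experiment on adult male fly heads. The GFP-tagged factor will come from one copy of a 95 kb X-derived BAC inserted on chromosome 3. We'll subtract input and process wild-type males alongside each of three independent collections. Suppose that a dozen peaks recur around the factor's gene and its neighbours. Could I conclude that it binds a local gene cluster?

A fluke preparation is what people will ask about, but recurrence in three independent collections would answer that. What bothers me is that the standout group would also differ from the rest in another quantity that affects the measurement. A score can't tell me which of its inputs raised it. Microbiologists who rank surfactants by halos on oil-sprayed plates have this trouble, since a molecule that travels far can outscore a more active one.

For me, the other quantity is the amount of template. The BAC sits on chromosome 3, but its reads will map to the X, doubling coverage over those 95 kb in males. If ChIP and input both double, so does their difference, which would probably turn some weak background into calls. Every collection would repeat the error, and I'd be describing a gene cluster defined by a clone's ends.

So I couldn't draw that conclusion. Suspect peaks can crowd a BAC's whole source interval and survive both controls. I'll get the clone's coordinates, put aside every call within them, and derive the motif from the rest of the genome. A peak comes back only with independent support, such as a strong match near a distinct summit, once I've checked how often random windows there match. The others stay unresolved, even at the factor's own gene.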